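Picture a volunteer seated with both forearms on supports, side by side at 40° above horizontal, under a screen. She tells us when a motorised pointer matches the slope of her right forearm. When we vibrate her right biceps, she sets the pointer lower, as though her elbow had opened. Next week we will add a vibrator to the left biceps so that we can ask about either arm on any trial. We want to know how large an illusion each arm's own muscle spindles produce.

You might think that the left arm is irrelevant whenever she judges the right. But with the forearms parallel, vibrating it too removes about 2–3° of the illusion, roughly a fifth. The brain probably draws partly on the difference between the spindle signals of aligned arms, and a pointer does not prevent that.

So your main decision is where the left arm goes. Rotate it outward by about 90°, at the same elevation, and its influence largely disappears.

To verify this, cross the two postures with left vibration on or off, always vibrating the right. Randomise at least three repeats of each condition. Begin each trial with a three-second contraction of both arms' flexors, at the test angle and 30–50% effort, to standardise spindle history. Take a baseline judgement, vibrate at 70–80 Hz and about 1 mm for 30 seconds, and take another with vibration running. Rest until the baseline recovers, since most of the illusion can survive half a minute after you switch off.

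With angles measured above horizontal, the illusion is baseline minus vibrated judgement. For each person and posture, the reduction is the one-arm illusion minus the two-arm illusion. Test whether it is larger with parallel arms through the posture-by-vibration interaction in a repeated-measures analysis. Use pilot variability in those paired differences to size your sample for 2°.

Then make two checks. First, have her judge the vibrated left arm in each posture. Similar illusions suggest that rotation has not weakened the stimulus. Second, vibrate both parallel arms, take a judgement, then stop or continue the left vibrator for 30 seconds and ask again. Stopping should give about 3° more extension than continuing, which controls for drift.

These sizes rest on limited evidence from young men's right arms, and we do not know how closely the arms must align. Don't assume they hold for visible or moving arms, other muscles or brief vibration.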